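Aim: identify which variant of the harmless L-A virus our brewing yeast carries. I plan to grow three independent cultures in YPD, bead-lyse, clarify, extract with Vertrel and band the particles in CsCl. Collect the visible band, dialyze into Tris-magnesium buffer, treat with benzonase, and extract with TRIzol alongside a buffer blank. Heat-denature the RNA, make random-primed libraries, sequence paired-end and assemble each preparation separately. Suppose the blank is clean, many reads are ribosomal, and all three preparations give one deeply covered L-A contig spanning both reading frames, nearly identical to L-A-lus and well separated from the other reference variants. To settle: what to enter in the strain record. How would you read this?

The record depends on whether purification could have created this sequence or selected it from a mixture. Vertrel strips lipids and would damage an enveloped virus, but L-A has a protein capsid without an envelope. Concentrated CsCl can loosen some particles, and benzonase digests double-stranded RNA as well as single-stranded RNA, so genomes in damaged capsids could have been lost. Deep coverage across both reading frames shows that ample RNA survived. Dialysis into magnesium buffer suits the nuclease, and TRIzol inactivates it as the capsids open.

The ribosomal reads might suggest that the wrong material was collected. However, ribosomes are enormously abundant, and bound proteins can shelter pieces of their RNA from digestion. Such carryover uses up sequencing depth but cannot assemble into an L-A genome. The clean blank argues against contamination during extraction or library preparation, and agreement among three separate assemblies makes a sporadic error unlikely.

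A second variant could in principle have been left behind when one band was collected. Yet L-A variants have almost the same genome length and capsid mass, so their full particles should band together. Lighter particles carrying an M satellite might be missed, but that bears on killer status, which is a separate question. Heat denaturation opens the duplex, and random priming avoids favouring a known variant. A rare companion could lie beneath the consensus, but a substantial mixture of well-separated variants should have produced additional or fragmented contigs. Any missing terminal bases matter little when both reading frames are available for comparison.

None of these risks is likely to alter the identification. The strain can be recorded with high confidence as carrying L-A-lus, based on near-identical sequence spanning both reading frames in three independent particle preparations. No further work is needed for that entry.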